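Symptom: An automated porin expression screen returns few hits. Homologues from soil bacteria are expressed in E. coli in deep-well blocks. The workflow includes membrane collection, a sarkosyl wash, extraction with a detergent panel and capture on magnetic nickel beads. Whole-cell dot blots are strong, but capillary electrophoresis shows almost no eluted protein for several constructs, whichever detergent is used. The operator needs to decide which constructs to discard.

Action: Rerun those constructs with and without the sarkosyl wash before rejecting them as misfolded. Sarkosyl can leave a porin insoluble in otherwise effective detergents, so one shared step can spoil the entire panel. Extract both sets with 5% Elugent or 1% SB3-14, and blot equivalent amounts of wash, extract and pellet. The effect is not widely documented, so omit the wash only where recovery improves. Before advancing a hit, test tag removal in its detergent, since TEV protease can be inactive in SB3-14.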